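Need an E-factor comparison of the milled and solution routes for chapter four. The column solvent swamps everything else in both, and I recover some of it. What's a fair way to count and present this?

Report each route's E-factor in stages: reaction, workup and chromatography, all as grams of waste per gram of isolated product. A stacked bar with an inset excluding chromatography shows both what milling changes and how much the column dominates.

Give the total twice, first with no recovery credit and then subtracting solvent you actually recover in reusable condition. Use the same recovery fraction for both routes if the eluents and handling match. If you haven't measured it, weigh the solvent in and out of one representative column.

Count silica, drying agents, copper and excess reagents, and state whether water is included. Compare at similar scale and purity, since small columns are disproportionately wasteful. If the totals come out similar, say so: purification is then the next thing to improve.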